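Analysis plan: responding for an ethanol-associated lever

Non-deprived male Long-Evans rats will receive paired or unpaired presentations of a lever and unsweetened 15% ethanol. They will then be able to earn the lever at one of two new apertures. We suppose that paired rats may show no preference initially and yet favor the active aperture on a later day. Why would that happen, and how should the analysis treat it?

The cause remains unresolved. In this model, preference is confined to sign-trackers (rats engaging the lever during training) and to some later sessions, and brief habituation does not ensure earlier detection. Exploration might conceal it initially, or a small, constant effect might reach significance only intermittently. We will therefore not interpret differing significance as change.

Because laboratories' findings diverge, with food cues commonly effective immediately, we will check local timing by plotting active minus inactive pokes by session and group, with confidence intervals and sign-trackers separated. Conclusions will rest on prespecified, multiplicity-corrected group comparisons across four daily tests.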